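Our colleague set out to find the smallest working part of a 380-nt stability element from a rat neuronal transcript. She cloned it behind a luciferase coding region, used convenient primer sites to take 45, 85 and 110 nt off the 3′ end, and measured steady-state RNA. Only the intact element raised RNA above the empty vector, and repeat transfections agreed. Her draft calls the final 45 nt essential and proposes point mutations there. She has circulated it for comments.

The measurements look sound, but they do not establish that those 45 nt are required. Every truncation also creates a remnant and a junction. If this end forms a large, unnecessary structure, all three clones may retain a portion that disrupts the real core. Further transfections would reproduce the error, and the mutations would target the wrong region. I recommend the following revision, of which the second and fourth items matter most.

1. Let predicted or probed structure determine the primers. Include clones lacking entire domains, since an endpoint can cause trouble even outside a stem.
2. Keep cutting beyond 110 nt and across the element. Put several endpoints, 5–10 nt apart, immediately past where each domain is fully removed. Sample every 20–25 nt if the fold is uncertain.
3. Report (clone − empty vector)/(intact element − empty vector), with a cutoff drawn from variation among controls. Treat active clones as evidence of dispensability in this reporter and inactive clones as unresolved.
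4. Base the provisional boundary on the shortest clone that works repeatedly, ideally alongside working neighbors. Longer inactive clones do not overrule it. Stop when still shorter clones, including one missing the next full domain, consistently fail.
5. Treat the 5′ end similarly and build the doubly trimmed fragment, since either end might compensate for the other. Blocking the relevant decay pathway should increase empty-vector RNA while leaving the fragment's reporter unchanged.
6. Postpone mutagenesis until then. Accompany internal deletions with size-matched scrambled replacements and with versions lengthened again at either end. Rescue would indicate that size or spacing matters.
7. Move both the core and the intact element to a different location, as the core may need its flanks there.

Support for this kind of recovery is narrow, and junction or spacing effects have not been excluded as its cause. Should every deeper clone stay inactive, she can keep her boundary.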